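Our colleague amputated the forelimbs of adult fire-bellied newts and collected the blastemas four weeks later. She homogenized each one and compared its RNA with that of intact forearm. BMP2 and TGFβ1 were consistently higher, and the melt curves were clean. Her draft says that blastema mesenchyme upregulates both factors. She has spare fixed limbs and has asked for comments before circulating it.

Assigning a bulk increase to the most conspicuous tissue is customary, but it overlooks the blood homogenized with it. Newt erythrocytes are nucleated, contain both transcripts and cluster in blastema vessels. Their accumulation could produce this increase without any mesenchymal response.

She should assay whole blood beside her tissues. If it is positive, she should wash blood cells on a 15 µm mesh, spin the retained cells through 30% Ficoll at 100 g for 20 minutes, inspect their purity and retest, including controls without reverse transcriptase.

Most importantly, her four-week sections need in situ hybridization, with vessel walls and erythrocytes identified and autofluorescence controlled. A nuclear counterstain alone will not distinguish red cells from mesenchyme. Dividing the linear target-to-adult-globin ratio in erythrocytes by that in tissue would add a rough, unvalidated estimate of their share.

Support for this explanation comes from one species and is mixed across laboratories, so she must check it in her material. Meanwhile, the draft should say: "Both transcripts are enriched in whole blastemas and may derive from resident cells, accumulated erythrocytes or both."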